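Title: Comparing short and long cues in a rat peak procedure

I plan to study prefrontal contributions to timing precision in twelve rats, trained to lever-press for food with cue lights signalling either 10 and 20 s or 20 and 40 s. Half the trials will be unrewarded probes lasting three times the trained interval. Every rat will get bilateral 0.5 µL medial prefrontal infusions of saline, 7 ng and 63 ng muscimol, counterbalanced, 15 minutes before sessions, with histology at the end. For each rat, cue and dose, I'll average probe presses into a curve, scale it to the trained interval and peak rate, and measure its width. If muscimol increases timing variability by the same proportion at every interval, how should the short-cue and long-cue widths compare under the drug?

Your width begins as the rat's estimate of elapsed time, which becomes a decision to start and stop pressing. If the spread of that estimate is proportional to the interval, and muscimol multiplies it by a common factor, the spread remains proportional to the interval.

Those decisions then become presses, and some presses reflect motor delays or untimed responding. A fixed delay would take up a larger share of the short interval, but fractions of a second are small beside curves many seconds wide. Presses on rewarded trials are left out, as is anything after a probe ends. Since every probe lasts three times its interval, that cutoff removes the same relative portion for both cues and should spare the main peak.

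Next, averaging discards which trial each press came from. A wider curve could therefore mean longer bursts, or unchanged bursts that move around more between trials. That would matter if you claimed that rats press for longer within a trial. Here, though, trial-to-trial shifts are part of the timing variability you want to measure, and if they scale with the interval, so does the average. Single-trial start and stop times can separate the two if you want to know.

Finally, dividing by peak rate removes overall response vigour, and dividing time by the trained interval removes the twofold difference between cues, leaving relative spread.

You should therefore expect the scaled short-cue and long-cue widths to be about equal under muscimol, with both wider than under saline by the same factor. The two curves should superimpose at each dose. For illustration, a scaled width rising from 0.8 to 1.0 would mean 8 to 10 seconds for a 10-second cue and 16 to 20 seconds for a 20-second cue. In seconds, the long-cue curve stays about twice as wide.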